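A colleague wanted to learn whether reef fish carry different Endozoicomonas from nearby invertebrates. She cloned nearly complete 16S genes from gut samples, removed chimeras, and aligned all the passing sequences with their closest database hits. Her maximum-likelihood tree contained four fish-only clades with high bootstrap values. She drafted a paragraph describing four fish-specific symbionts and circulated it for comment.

The count is premature. One Endozoicomonas genome can contribute divergent 16S copies to different clades, and bootstrapping will not expose this. She should derive diagnostic blocks from within-strain differences shared by several complete genomes, assign clones and database hits to copy types, withhold ambiguous sequences, and realign each type independently. How much mixing distorts trees is poorly known, so she should also mark types on her original figure.

Even filtered data can leave about two-thirds of splits disputed between methods. She should rerun likelihood alongside parsimony and Bayesian inference, keeping only unanimously recovered fish clades.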